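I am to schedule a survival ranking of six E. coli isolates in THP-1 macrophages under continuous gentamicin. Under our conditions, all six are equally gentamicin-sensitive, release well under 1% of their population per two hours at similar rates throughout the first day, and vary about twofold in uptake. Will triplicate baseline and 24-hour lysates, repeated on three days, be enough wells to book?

I would be judging fate from the numbers left in one place, which is risky when groups leave that place at different speeds. Macrophage counts in a mouse's abdomen can look normal despite defective migration, possibly because slow exit offsets slow entry. My equivalent would be an isolate that often slips out into the gentamicin and so seems efficiently killed.

To distort a ranking, though, that loss must differ appreciably between isolates. Ours release little, at similar rates, across the whole period, so ordinary lysate counts will serve. I'll book 36 infected wells per run, divide each final count by its own baseline to allow for uptake, and rank those ratios.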